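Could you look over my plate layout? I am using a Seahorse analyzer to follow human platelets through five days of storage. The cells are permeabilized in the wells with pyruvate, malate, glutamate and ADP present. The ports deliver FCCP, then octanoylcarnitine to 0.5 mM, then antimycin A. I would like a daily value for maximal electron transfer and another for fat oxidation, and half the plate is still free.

Use the free wells to separate those measurements. Your second injection can suppress uncoupled platelet respiration, making the subsequent reading an underestimate. For electron transfer, omit octanoylcarnitine, supply succinate too, optimize FCCP and subtract the antimycin rate. For fat oxidation, start other wells with only ADP and 0.1 mM malate in permeabilizing medium. Inject octanoylcarnitine, then cytochrome c, and subtract the starting rate from the final one. The suppression is poorly characterized, so reserve a few uncoupled wells for testing octanoylcarnitine against vehicle on your instrument.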